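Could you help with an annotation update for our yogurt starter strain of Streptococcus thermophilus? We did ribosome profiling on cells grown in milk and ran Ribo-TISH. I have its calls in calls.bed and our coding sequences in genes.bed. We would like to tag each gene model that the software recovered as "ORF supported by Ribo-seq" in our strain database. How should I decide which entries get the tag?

Tag the genes returned by this command:

`bedtools intersect -u -s -f 0.7 -r -a genes.bed -b calls.bed`

It requires gene and call to cover 70% of each other on the same strand. Simply looking up stop codons would overstate your support, since Ribo-TISH's bacterial calls are often just a gene's tail end, complete with the correct stop. Rerun with `-f 0.01` and `-f 0.9` and compare the counts. Browse entries that appear only at 0.01, looking for fragments or overlapping neighbors. Leave those untagged, although they may well be translated.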